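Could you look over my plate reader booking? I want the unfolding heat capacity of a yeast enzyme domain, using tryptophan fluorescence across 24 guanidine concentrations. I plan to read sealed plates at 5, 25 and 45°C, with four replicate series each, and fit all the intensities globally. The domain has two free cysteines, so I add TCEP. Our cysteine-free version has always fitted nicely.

Spend those twelve series on duplicates at 5, 15, 22, 30, 38 and 45°C instead. Three temperatures always satisfy a three-parameter stability curve, even within a global fit, so they cannot expose a misleading cold value.

Apparent two-state ΔG sometimes plateaus on cooling, and reading fluorescence offers no protection. In wild-type E. coli RNase H, a design like yours could lose roughly a quarter of ΔCp, although its cysteine-free variant behaves normally. TCEP does not prevent that. Whether your domain does likewise needs testing on the domain itself.

1. Equilibrate the cold plates at least overnight, and extract ΔG separately at each temperature.

2. Without 5°C, fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin. Ts marks maximum stability, and ΔHs is the enthalpy there.

3. Compare 5°C with the prediction, allowing for uncertainty in both. Repeat with 15°C also withheld. A plateau shows as high cold values and a ΔCp that rises, then steadies.

4. Run your global fit above any such range, and report the exclusions. Retain cold plates that agree, because they constrain ΔCp strongly.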